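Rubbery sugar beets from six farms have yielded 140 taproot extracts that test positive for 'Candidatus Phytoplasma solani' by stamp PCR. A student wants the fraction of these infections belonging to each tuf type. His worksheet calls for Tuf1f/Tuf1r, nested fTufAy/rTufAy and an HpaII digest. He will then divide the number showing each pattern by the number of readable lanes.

An infection is counted correctly only if it amplifies and then gives a distinctive pattern.

Consider amplification first. For each type, the expected count equals the number infected multiplied by the probability of amplification. Readable lanes therefore represent all infections only if that probability is equal across types. The standard primers can lose almost half of infected beets for unknown reasons, so equality cannot be assumed.

If k roots have a given type and u remain untyped, its true fraction lies between k/140 and (k + u)/140. Narrowing that interval requires reducing u. Hence, take the original extracts behind weak or empty lanes through fusAF1/tufBR1 and then fusAF2/tufBR1. This can leave only a few percent untyped, although the evidence is thin, so count your own recoveries. Retain the remainder as partial genotypes.

Now consider the pattern. With HpaII, apparent tuf-b equals true tuf-b plus tuf-d. Splitting that sum requires another measurement. Digest separate aliquots with HpaII at 37°C and TaiI at 65°C. Because fragment sizes depend on amplicon ends, compare them with references amplified using identical primers.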